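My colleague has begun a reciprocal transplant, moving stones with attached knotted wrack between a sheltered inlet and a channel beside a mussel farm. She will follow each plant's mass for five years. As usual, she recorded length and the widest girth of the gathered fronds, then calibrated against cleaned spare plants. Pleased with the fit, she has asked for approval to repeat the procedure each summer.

I would change the girth measurement now. Mussels may colonise the fronds and stitch them together with byssus. She would then have to include shells in the girth or tear her transplants while freeing them. Heavier settlement in the channel could thus masquerade as a habitat effect, however good the calibration looks.

She should retake the baseline, recording length L and, on plants over 10 cm, circumference c around all shoots 2–3 cm above the holdfast. Tape height and tension must stay constant, and the canopy should remain undisturbed. About 200 nonexperimental plants, measured likewise and then cleaned and weighed, will supply ln(mass) = a + b ln(L × c). Plants of 2–10 cm need a separate length equation. She should compare slopes between sites before pooling and correct for bias when back-transforming.

The fit will be weaker, making group totals safer than individual changes, but the measurement will survive a heavy settlement. Inflation and tearing are unquantified field observations, which she can check by measuring and untangling fouled spares.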